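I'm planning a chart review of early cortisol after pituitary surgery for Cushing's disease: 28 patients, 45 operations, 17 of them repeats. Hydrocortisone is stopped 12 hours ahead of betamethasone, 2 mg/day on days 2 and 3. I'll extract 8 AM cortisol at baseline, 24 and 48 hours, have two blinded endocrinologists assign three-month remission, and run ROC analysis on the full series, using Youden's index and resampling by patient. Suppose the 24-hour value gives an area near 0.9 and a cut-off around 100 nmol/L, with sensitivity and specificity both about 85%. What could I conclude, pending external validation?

Let's start with what is in the tube. Hydrocortisone is cortisol, so leftover drug could make a cured patient look uncured. But counting from the first betamethasone dose, our 24-hour sample comes about 36 hours after hydrocortisone stops. With a half-life of roughly one and a half to two hours, essentially none remains, although the baseline sample could contain some. Betamethasone itself cross-reacts little in usual cortisol assays. We are therefore measuring the patient's own output under suppression.

Next, we are pooling 28 first operations with 17 repeats. Could the repeats need a different threshold? They may well remit less often, but that mainly changes predictive values. To move the threshold materially, previous surgery would have to shift cortisol within the remission or persistent group, carrying a fair number of patients across 100 nmol/L. The physiology is the same after either operation: with the tumour gone, the suppressed normal corticotrophs drive little cortisol, while residual tumour tends to keep secreting despite betamethasone. A large mismatch would also tend to erode the pooled area of 0.9. We can mark repeats on the plot, but we have little reason to split the series, and resampling by patient handles their dependence.

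Finally, we choose and score the cut-off on the same data, which flatters it somewhat. If the outcomes split about evenly, each 85% has a rough interval of 65 to 95%, and a few patients could move the Youden optimum. Repeating the cut-off selection within each resample will show how much. That limits precision but is unlikely to explain such strong separation.

We could conclude that 24-hour cortisol under this betamethasone protocol discriminates well for three-month remission in our mixed series, with values below about 100 nmol/L favouring remission. That is a reasonable provisional threshold for external validation, specific to this regimen and assay, and it does not establish freedom from later recurrence.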